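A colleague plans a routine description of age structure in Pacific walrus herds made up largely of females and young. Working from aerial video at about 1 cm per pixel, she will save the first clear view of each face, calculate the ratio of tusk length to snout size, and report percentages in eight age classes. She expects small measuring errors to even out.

The errors will not fully cancel. Although they go both ways, walruses first classed at 4–15 years tend to be underaged, with tusk tilt the chief suspect. Overall, roughly a third would switch class on an equally clear or clearer frame. Reporting 0–2, 3–5 and 6+ would reduce switching to about one in twenty, while possibly leaving the middle group a little too large. She should revise the plan to inspect many frames per walrus, measure the most perpendicular, and pool unless finer ages are essential.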